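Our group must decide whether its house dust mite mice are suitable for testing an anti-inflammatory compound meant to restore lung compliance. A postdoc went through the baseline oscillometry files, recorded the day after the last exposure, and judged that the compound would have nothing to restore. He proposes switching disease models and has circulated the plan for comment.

Keep the model for now. Oscillometric compliance typically slips just 3% in these mice even when full-range compliance is down by a third, so his files cannot rule out a treatable deficit.

Base the decision on a small terminal pilot using degassed lungs. Deeply anesthetize exposed and control mice, ventilate on pure oxygen, then clamp the airway, allowing about five minutes for each of those two stages. Ramp slowly to 40 cmH₂O and down to −10, taking the deflation slope around 3–7 cmH₂O. If that slope is reduced, make it the drug study's endpoint.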